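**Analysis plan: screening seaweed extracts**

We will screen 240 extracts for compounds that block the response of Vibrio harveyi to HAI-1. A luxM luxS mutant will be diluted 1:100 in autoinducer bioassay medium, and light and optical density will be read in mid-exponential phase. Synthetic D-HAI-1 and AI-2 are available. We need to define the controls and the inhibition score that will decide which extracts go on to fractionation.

Inhibition will be scored against the boost that HAI-1 gives to low-dose AI-2. The obvious positive control, HAI-1 alone, would probably leave little light to inhibit, around a thousandth of that from AI-2. At our read time, endogenous CAI-1 should be scarce, leaving two unoccupied receptors phosphorylating the shared relay.

Because findings vary across laboratories, a pilot will cross both signals at zero and 0.1–25 µM. We expect about a doubling when 0.1 µM HAI-1 joins 0.1–0.25 µM AI-2. With R defined as blank-corrected light over optical density, we will proceed only if R(both) reproducibly exceeds R(HAI-1) + R(AI-2) − R(vehicle).

We will calculate B = R(both) − R(AI-2) with and without each extract, then score inhibition as 1 − B(extract)/B(control). Extracts that also reduce growth or dim AI-2-only wells will be flagged as possibly nonspecific.

Overnight readings will be analyzed separately, since accumulated CAI-1 may contribute. We will test that unconfirmed explanation in a triple synthase mutant with and without a CAI-1 source.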